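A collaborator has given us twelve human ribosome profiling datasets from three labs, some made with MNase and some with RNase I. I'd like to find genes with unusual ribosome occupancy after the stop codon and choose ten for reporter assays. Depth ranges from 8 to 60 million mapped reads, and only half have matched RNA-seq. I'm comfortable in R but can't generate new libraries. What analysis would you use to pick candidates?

I'd rank genes by ribosome density between the annotated stop and the next in-frame stop, relative to their own CDS, then require reproducibility across labs. This ratio doesn't need RNA-seq, so all twelve datasets can contribute.

- Reprocess everything identically, keeping unique alignments. Estimate P-site offsets per library and read length with riboWaltz, and use 3′ end assignment if it sharpens the MNase data.
- Ask for each lab's salt and digestion conditions. Mild MNase digestion in high salt (around 350 mM) can preserve 3′ UTR fragments that need not reflect translation and that lower salt or heavier digestion reduces. This may not hold in every lab, so check each library's 3′ UTR share of mRNA reads.
- Define extensions from MANE Select transcripts, with ORFik or GenomicFeatures. Remove those overlapping coding exons of any isoform, repeats or small RNAs, and exclude selenoprotein genes. Mask about 12 nt after the stop and require at least 30 nt of remaining sequence.
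- Start with thresholds of 200 CDS reads and 10 extension reads over several positions. Treat genes lacking CDS coverage in shallow libraries as missing.
- Fit extension counts per library with a negative binomial model, using log CDS counts and the log length ratio as offsets. Rank the residuals and combine ranks within labs, then across labs, so that depth and nuclease background don't dominate.
- Check for frame preference in the RNase I libraries and a drop after the second stop. Use MNase mainly as supporting coverage, because its frame information is weaker.

Inspect the top 30–50 in a browser. Continuous in-frame signal suggests readthrough, signal beginning at a downstream start codon suggests a separate ORF, and an isolated spike is often a contaminant or protein-protected fragment. Reads shorter than CDS footprints that continue past downstream stops argue against readthrough, even if they recur with both nucleases. Use the available RNA-seq to exclude splicing explanations. If coverage is too sparse, pool within each lab and protocol.

I'd choose eight convincing readthrough candidates and two with reproducible but different patterns, all seen in at least two labs. Recovering known cases such as MDH1, LDHB or AQP4, where expressed, is a useful check. For the reporters, include about 100 nt of downstream context, a sense-codon control and a double-stop control, with OPRL1 as a positive.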